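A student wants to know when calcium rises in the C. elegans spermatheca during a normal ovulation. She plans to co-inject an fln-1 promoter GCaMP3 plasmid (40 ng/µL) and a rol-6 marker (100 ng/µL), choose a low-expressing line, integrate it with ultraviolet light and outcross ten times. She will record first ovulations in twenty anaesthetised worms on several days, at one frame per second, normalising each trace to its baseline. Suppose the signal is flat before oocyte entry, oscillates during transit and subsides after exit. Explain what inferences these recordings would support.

Each trace is compared with the same tissue before entry, so differences in expression between worms largely cancel. Shape does not cancel, because the oocyte stretches the spermatheca and moves it relative to the focal plane. This could shift the brightness of a single-colour indicator, but it would have to produce large, repeated swings to mimic the oscillations. Passive stretching should mostly give a step or slow drift, and contraction artefacts are likely to be smaller than GCaMP3's severalfold response.

The imaged worms also differ from normal animals in carrying a calcium-binding, calmodulin-based sensor. Buffering strong enough to change the overall pattern should also impair contraction and delay transit. Choosing a low-expressing line makes this unlikely, and outcrossing removes most background mutations. Completed transits of ordinary duration in the same movies would provide reassurance.

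The recordings would support the conclusion that spermathecal cytosolic calcium is low and steady before entry, rises in repeated pulses during transit and falls after exit. This applies to first ovulations under anaesthesia, with timing resolved to a second or two. They would not give absolute concentrations, or prove that stretch triggers the rise or that calcium drives exit, which would require perturbation experiments.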